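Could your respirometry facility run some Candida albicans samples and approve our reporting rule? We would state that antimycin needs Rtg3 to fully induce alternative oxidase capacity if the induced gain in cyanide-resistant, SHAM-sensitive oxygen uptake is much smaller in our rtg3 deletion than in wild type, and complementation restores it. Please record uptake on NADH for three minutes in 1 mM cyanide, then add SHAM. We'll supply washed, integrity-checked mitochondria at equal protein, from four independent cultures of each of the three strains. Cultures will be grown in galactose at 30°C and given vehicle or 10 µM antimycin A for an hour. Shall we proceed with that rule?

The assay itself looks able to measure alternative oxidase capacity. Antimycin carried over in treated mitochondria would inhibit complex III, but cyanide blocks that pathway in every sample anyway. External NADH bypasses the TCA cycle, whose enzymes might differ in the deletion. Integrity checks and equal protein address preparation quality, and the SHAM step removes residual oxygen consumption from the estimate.

Two respiratory poisons appear in the protocol, so I need to be sure which one the result would describe. If cyanide were added to the cultures, any effect of its own on transcription would be mixed into the response. But the living cells receive only antimycin or vehicle. Cyanide arrives after the mitochondria have been isolated, when there is no nuclear transcription to supply new oxidase. Its job during those three minutes is to block complex IV, equally in every sample.

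A gain over vehicle therefore reflects what happened during the hour in antimycin. If that gain is much smaller in the deletion across four independent cultures, and returns when the gene is restored, the deficit can be assigned to loss of Rtg3. That would not establish direct action at the promoter, or a role with every respiratory inhibitor, but the proposed statement claims neither.

I would approve the rule and accept the samples as described, recording uptake on NADH for three minutes in 1 mM cyanide and then adding SHAM.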